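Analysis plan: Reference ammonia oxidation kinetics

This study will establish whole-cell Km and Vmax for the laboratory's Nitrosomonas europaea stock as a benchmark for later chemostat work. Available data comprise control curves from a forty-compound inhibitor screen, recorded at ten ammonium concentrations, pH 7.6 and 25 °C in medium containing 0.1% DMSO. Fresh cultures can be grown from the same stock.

The primary estimates will come from fresh solvent-free assays. Screen controls may already be inhibited, as 0.1% DMSO can decrease both apparent parameters by approximately one tenth to one third without impairing growth. Although N. europaea appears less sensitive than Nitrosospira multiformis, reports conflict, so the effect will be verified locally and no fixed correction applied.

Four independent washed cultures will each be divided among 0%, 0.05%, 0.1% and 0.2% DMSO to assess dose dependence. Saturating substrate series will run concurrently under the screen's conditions. Each will be fitted to v = Vmax × S/(Km + S), with S expressed as total ammonium.

Within each culture, Km and Vmax will each be divided by their solvent-free values. The 95% limits will be exp(mean ± 3.18 × SD/√4), calculated from the natural log ratios. Existing controls will qualify for reuse only if both intervals at 0.1% lie within this project's tolerance of 0.92 to 1.08. Neither a nonsignificant test nor an unchanged Vmax/Km will suffice.

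The benchmark will consist of solvent-free means and confidence intervals across cultures, accompanied by a separate estimate of solvent bias.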